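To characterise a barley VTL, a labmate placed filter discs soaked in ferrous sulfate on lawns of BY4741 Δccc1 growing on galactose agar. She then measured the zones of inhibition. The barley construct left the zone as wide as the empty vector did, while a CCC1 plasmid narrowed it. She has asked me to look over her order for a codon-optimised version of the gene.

I would change the yeast before buying a gene. Strain background can decide this readout, since a VTL may protect DY150, from the W303 lineage, yet leave BY4741 as iron-sensitive as before. Her CCC1 control cannot rule that out. She should repeat the discs on DY150 Δccc1 lawns with her existing plasmids, include the matching wild type, and look for a narrower zone than the empty-vector mutant gives. The effect is only thinly documented, but this retest checks it directly. Until then, her wide zones leave the question of transport open.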